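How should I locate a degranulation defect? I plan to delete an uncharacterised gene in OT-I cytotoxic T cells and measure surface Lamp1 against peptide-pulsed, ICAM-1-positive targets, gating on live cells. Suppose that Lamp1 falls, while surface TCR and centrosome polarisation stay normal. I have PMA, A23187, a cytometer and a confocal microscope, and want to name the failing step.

Best answer: Most people would worry that editing has killed the cells, but your live gate excludes dead ones from the measurement.

Think instead about how many things must succeed before your signal appears. An indirect readout scores a working process as absent whenever one of its other prerequisites fails. Virologists meet this when counting mild Newcastle disease virus by visible cell damage: some cells become infected but barely change, so the count comes out low.

Your visible sign is Lamp1, and its other prerequisite is holding the target. If you add the drugs and see no rescue, you could blame perfectly capable granules.

PMA and ionophore replace early TCR signals but can leave strong secretion dependent on integrins. Talin loss, for instance, suppresses degranulation while sparing centrosome polarisation. Not every lab finds this dependence, so test it with 10 µg/mL anti-LFA-1 against an isotype control.

Read Lamp1 and CD69 at 90 minutes with nothing, drugs, targets and both. Then mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events, since imaging only successful pairs hides failed attachment. If pairing is poor, assay ICAM-1 adhesion and integrin pulling before investigating granules.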